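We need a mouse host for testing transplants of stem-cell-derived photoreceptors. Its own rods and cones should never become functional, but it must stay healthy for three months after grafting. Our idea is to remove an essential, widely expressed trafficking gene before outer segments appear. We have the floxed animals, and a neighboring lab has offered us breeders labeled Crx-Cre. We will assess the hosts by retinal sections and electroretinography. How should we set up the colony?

Found the colony on the 219-kb BAC-Crx-Cre, and accept those breeders only if their records confirm that construct. The 12-kb promoter version would also remove your gene from pigment epithelium, which grafts depend on, and from parts of the brain. You would risk whorled retinas and hosts that die early. The BAC line can block outer segment formation while sparing lamination and growth. Either could flatten the electroretinogram, so that test cannot choose between them. Because experience across genes is limited, check body weights and verify with a Cre reporter that the epithelium is spared.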